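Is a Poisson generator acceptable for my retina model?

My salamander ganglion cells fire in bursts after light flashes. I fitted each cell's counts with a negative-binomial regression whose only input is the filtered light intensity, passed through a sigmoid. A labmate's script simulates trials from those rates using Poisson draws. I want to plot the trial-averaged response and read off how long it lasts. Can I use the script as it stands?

Yes, you can. The sampler affects duration when simulated spikes feed back to sustain a saturated burst. In such networks, the extra empty bins from negative-binomial noise seem to cut activity off, and swapping in Poisson draws prolongs it.

Your rates depend only on the light, so no sampled count can influence a later bin. Both distributions have the same mean and converge on the same average response. Run the script with your fitted coefficients, average plenty of trials and measure the width normally. You could also read it directly from the fitted rate.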